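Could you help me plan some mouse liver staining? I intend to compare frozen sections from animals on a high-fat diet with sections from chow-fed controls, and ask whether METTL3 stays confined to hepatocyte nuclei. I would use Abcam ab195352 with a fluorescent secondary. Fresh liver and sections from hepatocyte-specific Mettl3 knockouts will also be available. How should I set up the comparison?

The word "confined" stands out, because that claim would rest on an empty cytoplasm. In cultured cells, ab195352 leaves the cytoplasm nearly blank even when METTL3 is there, despite passing knockdown validation and recognizing both pools on blots. Whether it does this in mouse tissue is unsettled, so you cannot treat your sections as safe.

Start with Proteintech 15073-1-AP at 1:100, which stains both compartments in cultured cells, and check it in liver:

1. Process both diet groups and the knockout sections together. Accept cytoplasmic signal only if it drops in knockout hepatocytes.
2. Separate fresh liver into nuclear and cytoplasmic fractions, verify their purity, and blot for METTL3. Your Abcam vial can go toward this step.
3. Compare blots with images. A distinct cytoplasmic band alongside unstained cytoplasm means that you cannot call the protein exclusively nuclear.

Anti-Myc staining of Myc-tagged METTL3 would add confirmation if expressing it is practical. Score the diets using 15073-1-AP, and claim nuclear confinement only if the fractions agree.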